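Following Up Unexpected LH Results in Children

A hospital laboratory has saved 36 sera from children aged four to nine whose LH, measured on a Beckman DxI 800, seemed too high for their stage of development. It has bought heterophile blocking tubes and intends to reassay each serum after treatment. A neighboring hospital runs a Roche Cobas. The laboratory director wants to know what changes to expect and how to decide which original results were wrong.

The customary approach is to block, expect a fall, and accept the repeat as correct. It fails here because the tubes themselves can raise Beckman LH. Expect little movement in most sera and jumps of twofold to fortyfold in a substantial minority, while Cobas values hold steady. Mouse antibodies in the blocker probably react with the assay's anti-mouse particles, although this is unproven.

Send untreated serum to the Cobas first, and use untreated pairs to establish the normal difference between analyzers. Then test blocked and unblocked aliquots on both, including several interference-free sera. Plot each treated/untreated ratio on a log scale, and flag changes exceeding 2.8 times the replicate coefficient of variation. Report the range and the shares that doubled or halved, because the median alone conceals the jumps, and their frequency is not well established.

A rise on Beckman alone suggests an artifact and must never be issued as corrected LH. A fall into agreement with Cobas supports genuine interference. Untreated results that disagree need further investigation regardless of what blocking does.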